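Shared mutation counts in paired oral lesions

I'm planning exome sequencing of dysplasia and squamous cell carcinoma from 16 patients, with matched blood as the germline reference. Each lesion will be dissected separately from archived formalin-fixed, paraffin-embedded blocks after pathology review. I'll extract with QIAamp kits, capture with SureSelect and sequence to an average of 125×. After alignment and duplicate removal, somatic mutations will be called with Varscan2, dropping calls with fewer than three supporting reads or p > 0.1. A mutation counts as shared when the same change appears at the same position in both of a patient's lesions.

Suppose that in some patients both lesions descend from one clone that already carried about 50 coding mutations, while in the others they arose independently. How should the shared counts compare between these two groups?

Let's start with what the caller assumes. It works best on fresh DNA, where errors are sparse and several supporting reads usually mean a real variant. Formalin-fixed DNA is fragmented and contains deaminated cytosines that read as C-to-T changes. Our blood reference lacks that damage and our thresholds are permissive, so each lesion could carry many false calls.

But to count as shared, a false call must hit the same base in two separately processed lesions. We have roughly 20 million C:G positions in an exome. With 1,000 false calls per lesion, we expect 1,000 squared divided by 20 million, or about 0.05 coincidences. If we put all the damage into roughly two million CpG cytosines, we still get only about 0.5. To mimic 50 shared mutations, we would need around 10,000 calls per lesion even in that concentrated case. With duplicates removed and several reads required, that would take badly damaged libraries, which would be obvious from their totals and mutation spectra.

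We should also consider systematic matches, from mapping errors or germline variants missed in blood. The matched normal removes most of these at this depth. A few may survive, and recurrent technical errors would also appear across unrelated patients, giving us a useful background check.

Finally, we could lose true mutations through low purity or patchy coverage. At 30% lesional cells, a heterozygous ancestral mutation gives roughly 19 reads out of 125, comfortably above threshold. If we detect 80 to 90% in each lesion, we recover roughly 32 to 40 of the 50 in both.

So we expect clearly separated groups. Clonally related pairs should share several tens of coding mutations, approaching 50 in good samples, while independent pairs should share none or a few. Fixation should mainly inflate the mutations private to each lesion.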